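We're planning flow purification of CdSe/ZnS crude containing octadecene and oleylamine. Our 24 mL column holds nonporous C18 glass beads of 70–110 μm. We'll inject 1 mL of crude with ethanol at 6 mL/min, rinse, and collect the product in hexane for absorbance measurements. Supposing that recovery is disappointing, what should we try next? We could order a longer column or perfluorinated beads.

Best answer: Most people would suspect overloading, but 1 mL is only half the normal starting load for that bed.

Look instead at whether your feed remains a separate liquid once it meets the solvent. A packing that works by being wetted keeps whatever is in the wetting layer. Dissolve that layer and its contents lose their anchor, however insoluble they are.

Your layer is the reaction oil, and ethanol eats into it. The dots clump, but clumps alone don't attach to the beads, so product goes to waste. New hardware would leave that cause in place, and fluorinated coatings give only modest gains.

Change the loading solvent to methanol. It doesn't mix with the oil, which therefore spreads over the beads and holds the dots there. You can preview this in a vial under a UV lamp, where you want coated, shining beads without flocs or floating droplets.

Measure the volume needed to flush out 99.5% of a dye pulse, called VE. Condition with methanol, inject the crude with methanol, and follow with about 2 VE more. Save ethanol for a final wash of about 0.5 VE, where its greater extracting power is useful, and cut that short if the outlet fluoresces. Hexane should then return roughly 80% of your dots.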